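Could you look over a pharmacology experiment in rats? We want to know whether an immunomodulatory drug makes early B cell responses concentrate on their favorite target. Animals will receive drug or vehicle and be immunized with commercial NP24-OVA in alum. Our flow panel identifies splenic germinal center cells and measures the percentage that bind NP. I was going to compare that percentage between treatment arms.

Change the antigen before dosing any animals. In mice, that much NP nearly excludes carrier-specific cells, leaving a drug little opportunity to narrow the response further. You could wrongly call it inactive.

Start with untreated rats and a range of lower loadings, including about 3 and 9 NP per OVA. These starting points and the day 8 harvest come from mouse work on a single gene, so verify them in your species. Select two batches that reverse which target leads while keeping the minority easy to count.

Add an OVA probe. Incubate OVA bearing about one biotin per molecule with streptavidin-PE at a 4.1:1 molar ratio for two hours on ice. Use it fresh, in a separate tube from NP-PE.

Next, run drug and vehicle arms with each batch. For every rat, divide binding to the target favored in controls by binding to the other. Show the underlying percentages, their sum and overall germinal center size as well.

True focusing should increase this ratio with both batches. Movement toward NP in both suggests an antigen-specific action.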